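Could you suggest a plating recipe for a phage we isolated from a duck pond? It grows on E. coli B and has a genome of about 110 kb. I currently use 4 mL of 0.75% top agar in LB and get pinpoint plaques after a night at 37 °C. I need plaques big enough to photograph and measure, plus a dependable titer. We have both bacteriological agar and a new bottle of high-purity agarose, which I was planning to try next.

Keep the agar and reduce it to 0.3% (3 g/L) over a 1.5% base. Your present recipe may be hiding half or more of your countable plaques. Agarose would surrender much of the gain, since at the same low percentage it can halve plaque width, or worse, and reduce counts.

That advice comes from limited evidence, and thin overlays like yours may differ, so test it.

1. Run one dilution series through 0.2%, 0.3% and 0.5% agar, with duplicate plates and three independent trials. Match the cell density, volume and incubation.
2. Allow half an hour of level setting near 20 °C, extending this for 0.2%. Leave fragile plates lid-up.
3. Include a ruler in your photographs and size separate plaques. Your titer is the count divided by both the milliliters plated and the dilution.
4. Look for log titers to flatten as the agar decreases. If 0.2% and 0.3% agree, use 0.3% for all future titering.

For larger plaques in photographs, use 0.2% with fewer plaques per dish, and state the percentage in the caption.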